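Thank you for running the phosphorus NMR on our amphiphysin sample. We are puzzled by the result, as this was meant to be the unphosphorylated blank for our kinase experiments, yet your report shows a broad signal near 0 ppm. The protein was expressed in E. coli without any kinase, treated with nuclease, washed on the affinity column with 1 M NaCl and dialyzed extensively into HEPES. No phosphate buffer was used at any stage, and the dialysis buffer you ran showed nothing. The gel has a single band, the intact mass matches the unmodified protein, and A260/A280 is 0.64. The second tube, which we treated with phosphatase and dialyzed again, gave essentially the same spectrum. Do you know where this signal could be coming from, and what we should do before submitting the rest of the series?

The likeliest source is E. coli phospholipid carried through with the protein. Amphiphysin's BAR domain binds membranes, and lipid phosphodiesters in small assemblies give a broad signal near 0 ppm. They would survive dialysis and phosphatase and be missed by the gel and denaturing intact mass, so your protein itself is very probably unphosphorylated. Residual nucleic acid resonates nearby, but your A260/A280 makes it a distant second.

To check, please do a Bligh and Dyer extraction on the sample we have already run and send us the dried organic phase. Lipid should give sharper signals matching phosphatidylethanolamine, phosphatidylglycerol and perhaps cardiolipin, whereas nucleic acid stays out of that phase. TLC with a molybdenum blue stain also works. If the extract is blank, try a heparin column to remove nucleic acid.

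Please hold the series for now. Wash the protein on the affinity column with about 20 column volumes containing 1% CHAPS, rinse thoroughly, and run size exclusion, discarding the void fractions. Confirm removal with a total phosphorus assay after acid digestion, then send a new blank and make the whole series from that batch, as lipid could affect the kinase reaction too.

If some background persists, phosphoserine and phosphothreonine should still be distinguishable at roughly 3 to 5 ppm at pH 7.5 to 8. Remove nucleotides and free phosphate before submitting.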